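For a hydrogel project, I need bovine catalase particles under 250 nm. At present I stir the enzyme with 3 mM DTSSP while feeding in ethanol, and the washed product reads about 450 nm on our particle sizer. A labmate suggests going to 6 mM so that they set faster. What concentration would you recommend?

Use none while the ethanol is going in. At that stage, extra DTSSP can build bigger particles, probably by fastening clusters to one another. Desolvate the catalase alone, spin at 15,000 × g for 15 minutes, and sonicate the pellet into amine-free buffer. Then stir with 5 mM DTSSP for one hour at 4 °C and quench with 30 mM Tris. This behavior is not established for catalase, so compare diameter and protein yield with your present recipe. Should the unfixed pellet dissolve, use the smallest early dose that prevents it.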